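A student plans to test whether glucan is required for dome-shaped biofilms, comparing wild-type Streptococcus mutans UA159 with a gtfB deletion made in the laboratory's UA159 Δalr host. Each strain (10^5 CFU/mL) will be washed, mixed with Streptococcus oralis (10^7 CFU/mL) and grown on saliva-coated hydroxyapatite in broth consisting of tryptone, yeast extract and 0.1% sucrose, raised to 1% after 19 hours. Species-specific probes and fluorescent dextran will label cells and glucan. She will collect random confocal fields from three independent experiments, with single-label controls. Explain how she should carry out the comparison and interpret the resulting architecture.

I'll start by following a mutant cell out of its starter culture. It lacks gtfB, but it also lacks alr, which encodes the alanine racemase that supplies D-alanine for peptidoglycan and teichoic acids. To grow in the starter, it must have been given D-alanine. Washing removes that supply, and the cell enters tryptone and yeast extract with none added. As it tries to grow, it drains its internal pool, fails to build a properly cross-linked wall, and probably stalls or lyses within a few generations. By the time sucrose rises at 19 hours, few healthy mutant cells should remain to build anything.

Could it scavenge enough? The alanine in this broth is overwhelmingly the L form. S. oralis might release some D-alanine, but I wouldn't expect that leakage to restore normal growth, particularly when the same neighbour starts with a hundredfold advantage in competing for nutrients.

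I would worry little about slower growth from the gtfB deletion alone, since that enzyme makes extracellular glucan and isn't needed for division. The host's nutritional defect is far larger, and sufficient to abolish domes by itself. Single-label controls wouldn't expose it, and the probes might still label dead cells.

As planned, I expect domes with the wild type and a mostly S. oralis layer, with sparse S. mutans and little glucan, with the mutant. That would not show that glucan is required. She should preferably delete gtfB in alr-positive UA159 and include a complemented strain. Alternatively, she can compare the double mutant with its Δalr parent, supplying D-alanine to all cultures throughout, including the medium change, at a level shown to restore the parent's growth and domes. She should check viable S. mutans counts, attached and unattached, at 19 hours and at imaging, then measure cluster height, volume and glucan from confocal stacks. If the mutant grows well but lacks domes, and complementation restores them, she can conclude that they require GtfB-made glucan.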